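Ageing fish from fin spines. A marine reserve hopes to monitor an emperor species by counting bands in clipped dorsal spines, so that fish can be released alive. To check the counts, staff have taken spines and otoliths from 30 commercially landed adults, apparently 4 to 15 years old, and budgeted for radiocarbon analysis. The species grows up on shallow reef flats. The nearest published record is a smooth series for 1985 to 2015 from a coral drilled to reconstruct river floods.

The coral was chosen to record floods, so nothing in its selection ensures that it represents fish. It is tempting to assume that runoff makes it read low, but such a colony can also read high. Spine counts that miss early bands could then match it convincingly. Establish the level in fish as follows.

1. Obtain 25 to 30 regional otoliths with known capture dates, from several sites over three decades. Use age-0 otoliths whole. From adults, mill the edge about 0.2 mm deep along the ridges flanking the sulcus.
2. Measure Δ14C and assign each sample the midpoint of its growth period. Fit a regression on date with 95% prediction intervals. If the archive holds other species, confirm that known-age emperor juveniles fall inside them.
3. Compare the coral's slope and level with this line where their years overlap. Matching the coral produces an age error of about −(coral Δ14C − otolith Δ14C)/|slope|. An excess of 4‰ on a decline of 2‰ a year would conceal two missing bands, while a low coral would conceal overcounting.
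4. Free each adult's otolith core by milling and cleaning a channel around it, and measure its Δ14C.
5. Calculate its date as capture year − spine count + spawning time as a fraction of the year + half the period sampled. A ten-band fish caught in 2022, spawned at midyear and sampled over its first six months gives 2012.75.
6. Sum the squared core residuals from the otolith line. Repeat after adding and subtracting one, two and three years from all ages. A minimum at zero supports the spines, whereas one after adding years indicates undercounting. Near ties leave a one-year bias open.

Experience with this approach is limited to a few shallow-reef species in one region, up to about age 20, so measure the offset locally. Estuarine, deep or upwelling-influenced nurseries can lower core values and mimic overcounting. For fish whose nursery is unknown, the check is inconclusive.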